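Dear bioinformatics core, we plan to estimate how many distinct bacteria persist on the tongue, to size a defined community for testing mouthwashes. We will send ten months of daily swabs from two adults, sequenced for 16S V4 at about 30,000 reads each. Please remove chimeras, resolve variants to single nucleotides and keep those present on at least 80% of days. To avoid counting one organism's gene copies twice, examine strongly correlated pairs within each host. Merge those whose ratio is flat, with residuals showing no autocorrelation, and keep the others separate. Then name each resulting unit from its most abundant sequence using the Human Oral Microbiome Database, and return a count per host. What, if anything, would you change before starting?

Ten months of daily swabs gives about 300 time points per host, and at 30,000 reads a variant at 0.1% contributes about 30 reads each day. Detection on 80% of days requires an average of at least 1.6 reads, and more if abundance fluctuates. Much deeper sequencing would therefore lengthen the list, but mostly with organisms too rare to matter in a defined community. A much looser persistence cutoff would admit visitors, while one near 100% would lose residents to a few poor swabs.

The merging rule needs a closer look, because it infers physical location from abundance. What else could produce a flat ratio without memory? Two organisms that depend closely on each other might, if their departures from balance are brief or smaller than the measurement noise. Nothing in the plan would stop two genera from becoming one unit under one name.

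Autocorrelation is ambiguous too. A swab pools many strains, and these may carry different numbers of each gene copy. Slow turnover among them could move the ratio even though every cell contains both sequences. These are risks whose frequency I cannot calculate from the design, and more time points would not remove the ambiguity.

I would therefore move identification ahead of merging. For every strongly correlated pair, classify each sequence and search for both in whole oral genomes, since a single reference sequence per species hides divergent copies. Exact matches at separate loci in one genome justify merging despite drift. Close matches to different taxa, with poor matches to each other's genomes, justify two units despite a constant ratio.

Similar sequences that the genomes cannot settle should stay unresolved, giving a range for each host. I am confident in this change, although reference genomes only approximate the resident strains.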